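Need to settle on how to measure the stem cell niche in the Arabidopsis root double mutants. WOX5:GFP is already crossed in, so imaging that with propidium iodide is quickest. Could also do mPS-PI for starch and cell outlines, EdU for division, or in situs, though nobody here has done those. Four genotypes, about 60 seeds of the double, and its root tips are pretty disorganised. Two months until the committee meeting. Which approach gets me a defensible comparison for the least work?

I'd use mPS-PI as the main measurement, with a small WOX5:GFP set to support it. WOX5:GFP alone is hard to defend because your mutations could change its expression without changing the niche, and in a disorganised tip you can't confirm the quiescent centre (QC) by position. mPS-PI shows whether the columella stem cells remain undifferentiated, and adds only a few days.

1. Practise on wild type for the first week or two. Fix in 50% methanol and 10% acetic acid overnight at 4°C, rinse, and treat with 1% periodic acid for 40 minutes. Rinse again, stain in Schiff reagent with 100 µg/ml propidium iodide for 1 to 2 hours, and clear overnight in chloral hydrate.

2. Sow two independent rounds of about 25 double mutant seeds, keeping ten in reserve. Grow all four genotypes together on the same medium, since sucrose affects starch, and analyse five days after germination. If those seeds are still segregating, start bulking now.

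3. Image about ten roots per genotype per round live in 10 µg/ml propidium iodide, with fixed GFP settings. Then fix them individually, along with the rest. mPS-PI destroys GFP, but this order gives you both readouts from the same roots.

4. Take stacks at about 1 µm steps and score them blind. Count starch-free layers between the QC and the first starch-containing columella cells, where wild type usually has one. Include a "no recognisable QC" category, because dropping those roots would hide your strongest phenotype. Report WOX5-positive cell number separately.

5. Compare category frequencies with Fisher's exact test, especially the double against each single, and show both rounds.

You should finish in five or six weeks. If mPS-PI gives trouble, Lugol staining with DIC gives a same-day starch readout, though with poorer outlines. If the tips are too disordered to score, try three-day seedlings. Add EdU only if your claim concerns QC division, and skip the in situs.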